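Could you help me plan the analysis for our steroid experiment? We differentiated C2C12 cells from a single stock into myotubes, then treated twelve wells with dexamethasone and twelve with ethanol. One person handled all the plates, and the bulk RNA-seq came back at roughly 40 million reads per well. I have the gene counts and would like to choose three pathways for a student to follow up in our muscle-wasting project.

Before testing any pathway, find out whether your gene scores grow with read count. Normalize by median of ratios and divide each gene's difference in means by its summed group standard deviations. Order genes by abundance and boxplot these scores a thousand at a time, looking for a funnel that keeps opening beyond a few tens of reads. Get edgeR dispersions from the raw counts too. Around 0.01 or below, expect trouble.

Uniform wells let highly expressed responders reach scores that relabeled samples cannot match. GSEA's usual sample permutation could then send your student after a spurious pathway, even with twelve replicates.

If you find the funnel, rank all expressed genes by signed score and run preranked GSEA with gene-set permutation, choosing "classic" to remove score weighting. With no funnel and dispersions largely above 0.1, sample permutation is reasonable.

Choose three pathways whose leading edges extend beyond a few abundant genes and which camera also supports. Camera accounts for gene correlation, which can make preranked p-values too optimistic.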